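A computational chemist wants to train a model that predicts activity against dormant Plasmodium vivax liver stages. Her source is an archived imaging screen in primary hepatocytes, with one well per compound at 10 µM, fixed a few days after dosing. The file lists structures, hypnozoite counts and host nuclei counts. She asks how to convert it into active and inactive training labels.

Each count is the starting parasite number minus those cleared, so damaged but uncleared parasites are included. Write count ≈ N × (1 − d × c), where d is the fraction damaged and c is the fraction of those removed. Host toxicity appears to lower c, returning the count toward N even when d is high. Labelling such wells inactive could teach the model to reject selective compounds. Therefore, withhold labels wherever nuclei loss reaches about 20%, whatever the parasite count. Retest at 1 and 0.1 µM, assigning activity only from reproducible inhibition without nuclei loss.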